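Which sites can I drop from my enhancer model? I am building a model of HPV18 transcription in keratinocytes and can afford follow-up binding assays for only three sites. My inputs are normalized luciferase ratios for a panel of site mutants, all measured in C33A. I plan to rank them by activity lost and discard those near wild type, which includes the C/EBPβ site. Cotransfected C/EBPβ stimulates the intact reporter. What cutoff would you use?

Best answer: Each ratio arises from a DNA site working with whatever factors and coactivators the cell supplies. If a partner is missing, destroying the site changes little. Activating C/EBPβ site mutants tend to resemble wild type in C33A while lowering activity as much as fourfold in keratinocytes, HeLa or sometimes U2OS. Any cutoff could therefore discard a site your model needs.

C33A's shortage of the SWI/SNF ATPases BRM and BRG1 is a plausible, unproven cause. Your cotransfection doesn't validate the host, because the stimulation may bypass the site. Do this before ranking:

1. Check candidate hosts for BRM, BRG1 and the balance of activating LAP to inhibitory LIP, both C/EBPβ isoforms.
2. Pilot the same plasmids in C33A, HeLa and primary keratinocytes. This matters most, since keratinocytes are what you are modeling.
3. Require a known activating-site mutant to lose activity. A working repressive site is no substitute.
4. Titrate 25 to 200 ng of reporter per well in 96-well plates, holding the normalizer constant. Divide each mutant's area under the normalized curve by wild type's in the same cells.
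5. For each host, plan roughly n = 8(s/d)² + 2 independent experiments, giving 80% power at two-sided 5%. Use the pilot standard deviation of log2 ratios for s and your target log2 effect for d.
6. Define a negligible effect beforehand, perhaps a ratio of 0.8 to 1.25, and require the whole 90% confidence interval to fit inside.
7. For a null, confirm that the mutation abolishes binding in vitro. If it does, and the plasmids differ in responsive cells, record the site as dependent on cell type.

Then rank using the keratinocyte ratios. Reports are mixed and the evidence covers only transient reporters from two HPV types, so verify the contrast yourself and don't assume the numbers describe intact genomes.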